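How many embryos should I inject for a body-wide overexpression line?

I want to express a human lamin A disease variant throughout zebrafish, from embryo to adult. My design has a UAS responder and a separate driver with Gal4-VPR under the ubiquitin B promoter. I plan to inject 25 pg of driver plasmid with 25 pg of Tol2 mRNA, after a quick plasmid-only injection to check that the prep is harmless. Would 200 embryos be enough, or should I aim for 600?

Neither number will get you that line. Delivered by Tol2 under ubiquitin B, Gal4-VPR kills essentially all embryos by day five at just 15 pg, and repeated injections fail to produce founders. Your preliminary check would mislead you, too. The expressed protein does the killing, and without transposase the plasmid looks harmless.

Change the DNA-binding domain by building ubiquitin B:QF-VPR, and move your variant from UAS to QUAS so that it responds. Early activation is similar, most embryos tolerate it, and you can get founders, though it takes effort. Inject your routine dose with transposase and a QUAS reporter, and follow health and signal through day five. Don't push the dose very high, where QF-VPR also does some harm.

A healthy ubiquitous line can still be too weak for the job, possibly because the fish that survive carry few copies. Measure reporter brightness and variant expression in every line you recover, and try an inducible or tissue-specific promoter first if they fall short. For now, postpone the injections and clone the QF-VPR driver.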